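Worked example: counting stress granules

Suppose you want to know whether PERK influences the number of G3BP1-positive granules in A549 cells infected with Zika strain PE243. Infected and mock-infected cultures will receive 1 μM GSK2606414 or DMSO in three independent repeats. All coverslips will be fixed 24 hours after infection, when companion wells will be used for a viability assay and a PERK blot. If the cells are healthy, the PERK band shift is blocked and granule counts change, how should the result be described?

The result should be described as evidence that PERK influences granule number at 24 hours.

Reading an inhibitor experiment depends on what the compound has affected by the time the cells are collected. In Zika-infected A549 cells, this becomes a difficulty at 48 and 72 hours, when GSK2606414 partially lowers IRE1α phosphorylation as well as blocking PERK. Two branches of the unfolded protein response are then altered, and a phenotype measured at those times cannot be assigned to PERK alone.

The coverslips in this example are all fixed at 24 hours. With this cell line, strain and concentration, PERK is blocked at that time and IRE1α is spared. Whatever produces the later decline, it cannot alter granules in cells that have already been fixed. The PERK blot also comes from the same hour as the images, so it validates the samples being interpreted.

Carry out the experiment as designed. Average the granules per cell within each repeat, compare drug with DMSO, and report the difference as PERK-dependent at 24 hours after infection.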